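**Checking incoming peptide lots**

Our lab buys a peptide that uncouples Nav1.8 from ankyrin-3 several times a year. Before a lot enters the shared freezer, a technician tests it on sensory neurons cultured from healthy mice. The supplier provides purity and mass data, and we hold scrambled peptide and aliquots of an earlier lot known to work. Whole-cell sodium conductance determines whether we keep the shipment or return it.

1. **Treat sister cultures with new lot, reference lot or scramble for 24 hours.** The reference shows whether the assay can detect activity.
2. **Just before patching, give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C.** This step matters most. Uncoupling reduces conductance only in sensitized or injured neurons, so testing at rest would send good lots back.
3. **Leave a few coverslips of each treatment unstimulated.** Resting scramble provides the baseline, and a reduction by peptide at rest suggests toxicity or direct block.
4. **Record promptly in 500 nM tetrodotoxin, rotating among treatments.** Sensitization may decline, so delays must be equal.
5. **Require stimulation to raise scramble conductance.** Otherwise the run cannot fail a lot.
6. **Release the lot if its culture-adjusted confidence interval shows a decrease from stimulated scramble.** Demanding the full expected decrease would reject about half of sound lots.
7. **Return it only if a valid run rules out our preset minimum effect.** Repeat ambiguous runs. Outside evidence is scant, so base that minimum on our reference lot in mouse cells.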